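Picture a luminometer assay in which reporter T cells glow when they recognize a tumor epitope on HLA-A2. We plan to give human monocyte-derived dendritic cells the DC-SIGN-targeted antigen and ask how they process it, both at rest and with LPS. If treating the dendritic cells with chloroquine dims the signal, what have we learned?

Most people would add minimal peptide, see normal light and blame endosomal processing. But chloroquine can lower these cells' HLA-A2 while that control stays normal. The evidence covers one exposure, and whether presentation suffers remains open. So stain HLA-A2 and viability, comparing drug with vehicle under your exact assay conditions.

Remember too that LPS given with a DC-SIGN-targeted antigen can make presentation require the proteasome. Test both states, with a proteasome inhibitor included. Where staining, viability and peptide responses are preserved, conclude that processing is affected. Elsewhere, get independent evidence before naming a route.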